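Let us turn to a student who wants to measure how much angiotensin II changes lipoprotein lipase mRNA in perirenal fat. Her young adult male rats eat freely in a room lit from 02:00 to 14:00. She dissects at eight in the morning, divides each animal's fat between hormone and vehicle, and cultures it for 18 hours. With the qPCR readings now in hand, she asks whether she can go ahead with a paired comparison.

You may distrust a morning dissection, because fat taken at lights-on can fail to respond even in fed rats, probably for lack of the signaling protein phospholipase C β4. But look at her room. Eight o'clock is six hours after the lights come on, so these fed animals are in the middle of their day, when this depot responds. Her schedule is sound, and so is her analysis. She should normalize to her reference gene, compare hormone with vehicle within each rat, and report the change with a confidence interval.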